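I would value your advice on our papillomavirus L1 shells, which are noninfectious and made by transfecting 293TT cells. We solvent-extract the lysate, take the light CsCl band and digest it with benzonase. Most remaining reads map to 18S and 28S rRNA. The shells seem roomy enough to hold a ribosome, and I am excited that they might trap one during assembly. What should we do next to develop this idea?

Find out first whether that rRNA appears without L1. Cellular complexes can outlast extraction, band beside shells and plausibly protect RNA from benzonase, so your reads do not yet indicate trapped ribosomes. Carry equal numbers of empty-plasmid and L1 cells through the entire protocol, ideally three times, harvesting the identical gradient position even when no band shows. Sequence both, and pursue RNAs at least eightfold higher in counts per million with L1, at adjusted p below 0.01. Compare rRNA amounts by RT-qPCR on equal volumes too. Unless it exceeds the control, treat it as possible background.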